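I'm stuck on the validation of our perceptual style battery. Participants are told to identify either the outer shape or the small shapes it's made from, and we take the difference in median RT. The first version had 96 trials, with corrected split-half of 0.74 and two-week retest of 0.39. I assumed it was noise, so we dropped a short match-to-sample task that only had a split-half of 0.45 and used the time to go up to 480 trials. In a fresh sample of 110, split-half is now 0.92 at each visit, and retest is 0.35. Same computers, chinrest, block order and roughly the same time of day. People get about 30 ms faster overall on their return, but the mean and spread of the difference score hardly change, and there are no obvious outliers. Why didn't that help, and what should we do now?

Extra trials only reduce trial-to-trial noise, and your limit appears to be variation between days. Split-half treats that day's strategy or attentional set as true score. Roughly, your figures imply that 35% of the variance is stable, 8% is trial noise and 57% is specific to the session, so even infinite trials would give a retest of only about 0.38. The drop from 0.39 to 0.35 is well within sampling error, and a uniform 30 ms speed-up cancels in the difference. Such values are common when people are told which level to report. Bias in undirected matching appears much more stable, so the task you dropped may have been the better one to lengthen.

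I would proceed in this order.

1. Look up the retest correlation for the match-to-sample task, if you gave it twice. A split-half of 0.45 from few trials is too uncertain to serve as a ceiling, even after correction. If people weren't directed to a level, retest might reach 0.6 to 0.7 even when scored by RT, though that is tentative and may depend on the design. Bootstrap both correlations. If retest matches or exceeds split-half, you probably have a stable trait measured with too few trials, and quadrupling the length should bring internal consistency to about 0.77.

2. Rescore your existing data using the earliest 48 trials at each level, then successive chunks. If early trials retest clearly better, fatigue or practice is changing what the long version measures. Also compute split-half across whole blocks, if you have several per level. A large drop from 0.92 would implicate block-to-block drift, which shorter, alternating blocks can reduce.

3. Pilot Kimchi and Palmer's similarity task, where people match figures to a briefly shown reference by overall shape or by elements. Interleave about 32 free-choice trials, scored for preference, with 32 that have one correct match, scored as median correct local minus global RT. It takes about five minutes, and preference tends to retest around 0.7. These scores tend to agree with each other but barely relate to instructed-level bias, so validate them as separate measures. Cut your current task to about 150 trials to make room, and retest 60 to 100 people at two weeks, choosing tasks on that result.

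4. If the instructed-level difference is essential, average short sessions across days. Four or five should reach about 0.7. If that is impractical, report it as a measure of current state and avoid using it to classify individuals.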